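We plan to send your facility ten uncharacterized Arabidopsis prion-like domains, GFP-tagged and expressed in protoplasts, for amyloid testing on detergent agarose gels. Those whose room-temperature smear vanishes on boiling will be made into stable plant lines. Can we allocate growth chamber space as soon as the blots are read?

Your allocation rests on a pass mark borrowed from other proteins. Such criteria consistently exclude genuine but atypical cases. Neuroanatomists who require the marker gephyrin, for instance, miss real inhibitory synapses, especially on cell bodies. Requiring a vanishing smear could likewise deny space to your toughest amyloids.

Amyloid from one divergent yeast prion domain partly survives boiling in SDS and can need boiling to enter the gel. For plant domains this is only a suspicion, but check before allocating.

We will split each lysate in 1% SDS, hold half at room temperature and boil half for 7 minutes, alongside a heat-sensitive amyloid control that must collapse. Count a polymer smear in either lane as evidence of amyloid, whether or not it collapses. Reserve space for all those domains, pending thioflavin T staining.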